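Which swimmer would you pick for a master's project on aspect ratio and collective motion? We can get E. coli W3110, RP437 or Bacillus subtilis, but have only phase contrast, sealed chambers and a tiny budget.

I'd pick E. coli RP437 and vary its length with cephalexin. It is a standard motility strain with plenty of published protocols, and E. coli can keep swimming by fermenting glucose, though more slowly, once a sealed chamber runs out of oxygen.

Grow it in tryptone broth at 30 °C to an OD600 of about 0.2, add cephalexin at around 20 to 60 µg/mL, and sample at 0, 30, 60 and 90 minutes. This blocks division while width stays nearly constant, giving a severalfold range of aspect ratios from one strain. Stagger the additions so all samples are harvested at a similar OD.

Spin at about 1,500 g for five to ten minutes and resuspend gently with a cut tip in phosphate motility buffer containing about 20 mM glucose. Collective motion typically needs a few percent cells by volume, so expect to concentrate roughly a hundredfold. Coat the glass with BSA to limit sticking. Phase contrast is enough, with Fiji for lengths and dilute tracking, and OpenPIV for dense flows, both free.

W3110 is a good alternative if you want minimal medium, since RP437 needs amino acid supplements, but its motility varies between lab stocks. Cephalexin can also make it clump strongly through the adhesin Antigen 43, encoded by flu, confounding length with stickiness. Compare both on 0.3% soft agar and under the microscope, and take W3110 if yours swims better and stays dispersed when elongated. B. subtilis gives vigorous collective motion, but dense suspensions quickly stall without oxygen, so I'd choose it only if you can arrange an air interface or a gas-permeable lid.

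Spend the first week measuring how long a dense, sealed sample keeps a steady speed, then film everything within that window. With either E. coli strain, check your densest treated and untreated samples for clumps at the end of that window, since sticky cells can swim normally when dilute. If treatment causes clumping, request a Δflu derivative for all lengths, checking that it behaves like its parent untreated and stays motile and dispersed when elongated. Compare lengths at matched volume fraction, using counts and cell dimensions, because otherwise a density difference can easily pass for a shape effect.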